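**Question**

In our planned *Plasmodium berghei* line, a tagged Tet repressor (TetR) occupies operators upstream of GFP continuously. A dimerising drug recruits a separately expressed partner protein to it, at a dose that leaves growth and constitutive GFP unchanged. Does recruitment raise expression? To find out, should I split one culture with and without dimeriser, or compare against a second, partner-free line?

**Best answer**

Drug toxicity is the usual worry, but your dose affects neither growth nor GFP generally.

This resembles designs in which a drug removes a whole assembly, and one component gets credit for everything. With direct TetR fusions in *P. berghei*, anhydrotetracycline clears the operators, and because TetR alone can drive expression, an inactive domain can look active.

That error requires TetR to be bound in one condition and gone in the other. Yours stays on the DNA throughout, so its contribution is already in your baseline.

Split the one culture. Add dimeriser to half and solvent to the rest, compare mean fluorescence at the same stage across independent experiments, and report any increase as the effect of recruiting the partner.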